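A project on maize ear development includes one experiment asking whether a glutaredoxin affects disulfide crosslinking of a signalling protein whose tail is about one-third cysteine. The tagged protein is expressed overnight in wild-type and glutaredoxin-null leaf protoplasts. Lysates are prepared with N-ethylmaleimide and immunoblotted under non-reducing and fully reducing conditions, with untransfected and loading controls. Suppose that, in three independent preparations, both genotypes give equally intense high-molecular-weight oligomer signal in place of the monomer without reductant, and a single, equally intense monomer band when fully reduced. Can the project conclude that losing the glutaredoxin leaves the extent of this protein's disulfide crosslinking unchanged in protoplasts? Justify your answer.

Let's start with what we can trust. N-ethylmaleimide blocks free thiols, which limits crosslinking during lysis, and the untransfected control tells us the signal is our protein. The oligomers collapse on reduction, so they depend on disulfides, and the equal reduced bands rule out a difference in abundance masking an effect. With three preparations agreeing, we can accept that the protein forms disulfide-linked complexes in both genotypes.

Now let's ask what we would see if the glutaredoxin did matter. Glutaredoxins usually act as reductants, so we would expect more crosslinking in the null, visible as a shift from monomer to oligomer. But our wild type has no monomer left to shift. The readout is already at its ceiling in the very direction we care about.

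Could equal oligomer intensity rescue the argument? The antibody counts tagged molecules, however many disulfides each carries. One intermolecular bond is enough to remove a molecule from the monomer band, and a tail that is one-third cysteine can form many. If we draw a complex held by two bonds per chain beside one held by eight, both can run in the poorly resolved top of the gel with the same intensity, and both reduce to the same monomer. A severalfold difference in crosslinking could therefore give exactly our result, and further replicates would not expose it.

So we cannot conclude that the extent of crosslinking is unchanged, because there is a real risk that saturation hides an effect. We should report only that essentially all detectable protein is in disulfide-linked complexes in both genotypes under these expression conditions, and that their formation does not require this glutaredoxin.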